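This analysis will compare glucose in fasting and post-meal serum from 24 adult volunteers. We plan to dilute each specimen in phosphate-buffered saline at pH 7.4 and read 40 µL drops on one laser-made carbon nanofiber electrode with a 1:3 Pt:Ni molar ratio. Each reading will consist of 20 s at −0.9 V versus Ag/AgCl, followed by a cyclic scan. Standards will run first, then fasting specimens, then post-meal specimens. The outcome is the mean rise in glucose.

Running these specimens back to back could understate the rise. A reused electrode of this kind loses oxidation current over successive scans despite the −0.9 V pulse, and the post-meal specimens come last. The loss occurs at 10 mM glucose, although its size may differ in our diluted specimens.

Every scan will therefore be followed by 60 s at −0.2 V in the same drop, which will only then be replaced. This potential preserves reuse better than 0 or +0.2 V.

We will condition the electrode with five complete cycles, each in fresh buffer, and dilute serum fivefold. Unstirred scans will run from 0 to +0.8 V and back at 50 mV/s, immediately after the pulse. The response will be R = |anodic current near +0.7 V / cathodic current near +0.5 V|, calibrated against buffer standards up to 4 mM on the same electrode. We will include interferent controls and plot raw currents against run order, since a ratio can conceal signal loss.

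We will multiply concentrations by five and report the mean paired difference from readings collected this way.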